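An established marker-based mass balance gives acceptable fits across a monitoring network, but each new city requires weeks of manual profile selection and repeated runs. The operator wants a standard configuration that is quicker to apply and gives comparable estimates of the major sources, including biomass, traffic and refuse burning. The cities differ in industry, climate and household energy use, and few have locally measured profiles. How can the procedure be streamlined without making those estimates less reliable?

I would standardise the selection procedure and automate the runs, while allowing a few profiles to vary by city. A single fixed set can fit well yet misallocate mass, especially where fuels differ.

1. Fix a core species list and uncertainty rules. Include levoglucosan, hopanes, EC, alkanes, selected PAHs and 1,3,5-triphenylbenzene for plastic-containing refuse.
2. Build a few regional templates from completed cities. Choose among them using household fuels, fleet, industry and season, adding coal or industrial sources only where inventories or markers support them. Keep natural gas or LPG wherever it is burned, despite its small OC share and lack of a unique tracer. Otherwise its PAHs can be assigned to refuse burning, inflating that estimate even with triphenylbenzene fitted.
3. Script runs across all plausible profile combinations. Screen on the usual criteria, such as R² above 0.8, chi-square below 4 and calculated-to-measured marker ratios of 0.5 to 2. Report the median and range, merging sources that are collinear. Check each city's sensitivity with a separate run without gas, comparing source contributions, since fit statistics may barely change.
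4. Validate on completed cities left out of template development. Compare source contributions with the manual results against a tolerance agreed beforehand, and use radiocarbon or inventories as independent checks.
5. Reserve manual review for failed fits, persistent residuals or source rankings that change between acceptable runs.

Spend any measurement budget on local biomass and refuse profiles, since their marker-to-OC ratios vary widely and scale the estimates almost directly. In hot seasons, also test sensitivity to levoglucosan loss. Where no template suits a city, retain manual selection, or cross-check with PMF if you have roughly 100 samples or more.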